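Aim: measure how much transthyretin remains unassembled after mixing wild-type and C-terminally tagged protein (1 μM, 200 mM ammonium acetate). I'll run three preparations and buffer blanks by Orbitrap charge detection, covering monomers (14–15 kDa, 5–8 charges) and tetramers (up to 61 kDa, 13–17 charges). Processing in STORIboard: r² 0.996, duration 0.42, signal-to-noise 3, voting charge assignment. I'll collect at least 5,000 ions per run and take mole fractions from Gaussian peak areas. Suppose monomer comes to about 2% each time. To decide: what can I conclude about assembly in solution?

Peak areas give mole fractions only if monomers and tetramers are counted with similar efficiency. In Orbitrap charge detection, each ion's signal is proportional to its charge. Monomers with 5–8 charges give less than half the tetramer signal on average and lie near the single-ion detection limit. Their noisier STORI traces will fail the r² cutoff of 0.996 and the signal-to-noise filter much more often, and sparse survivors may also fail voting charge assignment.

This loss could be large enough to change the conclusion. For illustration, if monomers were retained at one twentieth of the tetramer rate, a true 29% would read as 2%. Replicates and additional ions reproduce the bias, and blanks cannot reveal it.

Reprocess with relaxed thresholds, using the blanks to track false ions, and measure recovery with a known amount of a similarly charged small protein. Cross-check by conventional native MS and a solution method such as analytical ultracentrifugation at 1 μM.

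Tetramers clearly form, but 2% describes only the accepted ions. The unassembled fraction in solution remains undetermined and could be substantially higher.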